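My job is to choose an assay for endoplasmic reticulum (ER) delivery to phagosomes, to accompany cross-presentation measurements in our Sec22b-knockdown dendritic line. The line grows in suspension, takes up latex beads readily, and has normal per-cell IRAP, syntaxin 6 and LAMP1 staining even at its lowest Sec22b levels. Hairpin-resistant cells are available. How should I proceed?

Whenever I deplete something that serves several routes, I risk pinning their combined failure on my favourite. Sec22b shRNA can nearly empty cells of IRAP/syntaxin 6 storage endosomes, and losing IRAP brings early phagosome maturation and weak cross-presentation without any ER defect.

That explanation requires the endosomes to be depleted. Normal LAMP1 wouldn't reassure me, but both endosome markers hold up in our most strongly silenced cells, so it is unlikely here.

I'll take the standard approach. After a bead pulse, I'll isolate phagosomes from control, knockdown and rescued cells, measure calnexin on them by flow cytometry, and run presentation in parallel. If both fall and both recover with resistant Sec22b, I'll report support for a role of ER delivery.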